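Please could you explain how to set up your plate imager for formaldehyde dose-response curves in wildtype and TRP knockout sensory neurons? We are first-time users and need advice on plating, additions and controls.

Run it as a kinetic calcium assay with one formaldehyde concentration per well, because its effects reverse poorly. Menu settings depend on the model, but these starting conditions are general.

Plate 2,000 to 5,000 neurons per well in black, clear-bottomed 96-well plates coated with poly-D-lysine and laminin, with both genotypes on every plate. Image primary neurons the next day. Load 2 µM Fluo-4 AM for 30 minutes, wash and rest for 20 minutes in HEPES-buffered saline. Avoid Tris and glycine, which react with formaldehyde, and probenecid, which activates some TRP channels.

Use a 10x objective, FITC filters and fixed exposure, taking an image every one to two seconds. Record a minute of baseline, gently add 50 µl of 3x solution to 100 µl, and follow for three minutes. Finish with 50 mM KCl to identify neurons.

Prepare methanol-free formaldehyde freshly in a fume hood, and test half-log steps from 10 µM to 10 mM in triplicate. Expect TRPA1 responses at a few hundred micromolar, with TRPA1-independent signals at millimolar concentrations. Include separate wells for buffer, 100 µM AITC, 1 µM capsaicin and formaldehyde with 30 µM HC-030031.

Plot the percentage responding and amplitude across at least three preparations. Keep the compound plate sealed until use and space controls away from high doses, since vapour reaches neighbouring wells.

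If a TRPV1 knockout responds less, it may have weakened TRPA1 even though AITC works. This varies between labs and agonists, so check wildtype wells given the TRPV1 blocker BCTC (1 µM) three minutes before formaldehyde. An unchanged curve there argues against TRPV1 carrying the response.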